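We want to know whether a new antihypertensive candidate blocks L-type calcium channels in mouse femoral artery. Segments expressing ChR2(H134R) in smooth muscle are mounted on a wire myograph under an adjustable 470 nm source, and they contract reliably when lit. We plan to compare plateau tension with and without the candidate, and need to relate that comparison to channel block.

Use an intensity at which 1 µM nifedipine abolishes contraction. To see why, write tension at intensity I as T = Tmax/[1 + (E/I)^s], with half-maximal intensity E and slope s. Nifedipine raises E to E′ but barely changes Tmax, apparently because ChR2 itself admits calcium. Assuming equal slopes, the surviving fraction is

R = (I^s + E^s)/(I^s + E′^s).

As I grows, R approaches one, hiding even total block. Therefore, measure both curves, fit them separately, and work where their ratio is at most 0.05. Above 0.1 mW/mm², also rule out intracellular alkalinization.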